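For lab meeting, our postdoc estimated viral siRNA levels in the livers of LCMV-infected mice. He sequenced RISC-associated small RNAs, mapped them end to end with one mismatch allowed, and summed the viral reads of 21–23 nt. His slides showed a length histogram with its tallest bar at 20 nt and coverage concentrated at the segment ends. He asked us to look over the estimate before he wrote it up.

The 20-nt peak is the clue. LCMV produces 5′-end fragments of that size with a non-templated G, apparently largely without Dicer. They copurify with RISC, and their 21-nt relatives would enter his sum, with the G passing as a mismatch.

He should remap with soft clipping, measure lengths including clipped bases, and flag terminal reads with that extra G, seen as a trailing C in reverse-strand records. He should then present flagged and unflagged 21–23-nt totals separately. The segment ends must stay unmasked, because likely siRNAs gather there too.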